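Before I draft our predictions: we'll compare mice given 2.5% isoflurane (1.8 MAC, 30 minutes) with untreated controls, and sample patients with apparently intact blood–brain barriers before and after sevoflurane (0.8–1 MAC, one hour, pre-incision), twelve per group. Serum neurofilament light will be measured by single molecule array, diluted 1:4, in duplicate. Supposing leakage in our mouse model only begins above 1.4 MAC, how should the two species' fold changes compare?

The obvious reading is that the mice should show the larger fold change. At 1.8 MAC they are above your leakage threshold, giving neurofilament light an easier route from brain to blood. The patients, at 0.8–1 MAC, are well below it, and sampling before incision keeps surgical injury out of the comparison.

What gives me pause is that the patients get a different drug. MAC matches anaesthetics for immobility, which needn't match their effects on the barrier exactly. But how different would they need to be? Taking the mouse threshold as a guide, sevoflurane would have to cause leakage at a MAC multiple roughly 30–45% lower than isoflurane does, just to start an effect in your patients. These are closely related ethers with broadly similar cerebrovascular actions, and sevoflurane is, if anything, the weaker cerebral vasodilator, with autoregulation largely preserved around 1 MAC. So the likely difference is modest and points towards less leakage in the patients. I can't see it reversing the prediction.

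I'd keep the straightforward version, then. Predict a treated-to-control ratio above one in mice, and an after-to-before ratio close to one in patients. The threshold alone doesn't tell us how large the mouse rise will be, so I wouldn't put a number on it. Frame the contrast as what you expect from exposure above and below the threshold, since it needs no difference in species susceptibility to explain it.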